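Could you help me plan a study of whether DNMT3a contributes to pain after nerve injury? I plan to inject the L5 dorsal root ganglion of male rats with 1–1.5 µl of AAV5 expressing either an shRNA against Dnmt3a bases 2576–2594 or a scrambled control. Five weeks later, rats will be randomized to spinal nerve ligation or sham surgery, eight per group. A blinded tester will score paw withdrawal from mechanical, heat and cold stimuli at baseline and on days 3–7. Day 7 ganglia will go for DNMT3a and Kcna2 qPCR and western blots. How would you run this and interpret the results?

Run it as the four-group design you describe, ligating the L5 nerve on the injected side. If DNMT3a contributes, knockdown rats should develop less hypersensitivity than scrambled controls, while both sham groups stay near baseline.

Five weeks allows AAV5 expression and surgical recovery. Check gait and baseline responses before injection and again before ligation, then test both hind paws. Choose one primary outcome, such as mechanical threshold, and test the virus-by-surgery interaction with repeated measures. One ganglion yields little material, so extract RNA and protein from the same lysate to preserve eight replicates.

If DNMT3a represses Kcna2, ligation should raise DNMT3a and lower Kcna2 in scrambled controls, and knockdown should blunt both changes. That would fit a mechanism in which loss of this potassium channel makes neurons more excitable, although it would not establish that Kcna2 mediates the behaviour. A second shRNA is the usual confirmation of specificity for a positive result. Unchanged behaviour argues against a major early role only if DNMT3a protein has clearly fallen.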